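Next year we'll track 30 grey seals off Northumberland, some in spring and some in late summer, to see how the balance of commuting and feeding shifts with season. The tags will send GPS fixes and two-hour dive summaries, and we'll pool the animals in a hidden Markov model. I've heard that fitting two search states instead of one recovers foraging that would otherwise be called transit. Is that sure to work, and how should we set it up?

For recovering slow, winding movement from transit in data like yours, yes. Expect about a tenth more labelled search, with individual gains from almost none to about a quarter. Whether the recovered movement is a search for prey hasn't been shown, so call both search states putative foraging unless video or accelerometers confirm feeding attempts.

The unevenness matters most for you, because different seals will represent each season.

1. Interpolate the tracks to two-hour steps.
2. Fix an interval as non-diving when diving takes up less than 44.4% of it. Fix it as unknown when the location gap exceeds six hours or the dive summary is missing.
3. In momentuHMM, fit one model with two movement states and another with three, pooling both seasons. Use gamma step lengths and zero-mean wrapped Cauchy turning angles.
4. Keep the best of 25 random starts for each model, and assign states by Viterbi decoding.
5. Order the three states by increasing step length and directional persistence, and label them focused search, broad search and transit.
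6. Compare BIC, fitted distributions and mapped tracks. Look for heavy overlap between the step distributions in the smaller model, and for transit narrowing to fast, directed travel in the larger one.
7. Calculate every seal's search share under each model, summing focused and broad search, and estimate the seasonal difference twice.
8. Map the relabelled intervals for each season.

Let the last two steps decide what you publish. If the seasonal conclusion is the same, the usual two states are sufficient. If it differs and the relabelled stretches don't resemble search, or can't be inspected, give both budgets. If it differs and they are slow and winding, use three states and show focused search, broad search and transit for spring and late summer.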